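A slice of fixed liver 50 µm thick is convenient to handle, but the enzyme MboI cuts its DNA poorly. A smaller nuclease copes, possibly because it slips more easily through the fixed tissue. Those mapping chromosome contacts therefore cut at about 10 µm.

A peptide released by bacteria with weakened outer membranes can likewise escape measurement, probably because vesicles protect it from acid extraction. Free peptide added as a standard is recovered normally. Both methods can thus pass a test that never poses the real difficulty of access.

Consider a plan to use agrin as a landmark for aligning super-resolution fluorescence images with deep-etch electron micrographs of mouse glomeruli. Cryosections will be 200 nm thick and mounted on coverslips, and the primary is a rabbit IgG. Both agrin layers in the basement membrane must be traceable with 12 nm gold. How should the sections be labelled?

Two probes of unequal bulk must find the same embedded target, and the less mobile is liable to under-report it. Fluorescence here is the reassuring test, like the small nuclease or free standard, while the matrix is the counterpart of the thick slice or vesicle. A gold secondary, probably hindered by that matrix, can leave too few particles to trace either layer, and the alignment would be lost.

Thin sectioning alone does not solve this, and the matrix must stay intact. The remedy particular to this method is an unconjugated antibody between primary and gold. After blocking in 2% IgG-free BSA, apply the primary overnight at 4°C. Wash, add goat anti-rabbit IgG for an initial two to three hours (piloting a dye-labelled fraction in it so that the same section also fluoresces), wash again, and apply gold anti-goat at about 1:15 for two hours. Titrate against controls omitting primary or bridge, and allow up to roughly 10–15 nm of extra displacement from the bridge when aligning the images.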